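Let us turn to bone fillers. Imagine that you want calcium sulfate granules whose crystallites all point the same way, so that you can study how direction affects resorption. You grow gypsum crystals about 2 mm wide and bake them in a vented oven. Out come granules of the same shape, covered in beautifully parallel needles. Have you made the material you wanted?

Most people would photograph those needles and say yes. But send penetrating X-rays through a granule and you should expect rings from randomly oriented bassanite. Water apparently gets caught inside, where it dissolves the gypsum and lets new crystals grow in every direction. The oven's vent cannot reach it.

So grind first, to below 35 µm, and then bake for an hour at 130 °C. Check individual grains by brief electron diffraction, looking for single-crystal spots. If you need bigger granules, test a range of thicknesses, because the size limit is unknown.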